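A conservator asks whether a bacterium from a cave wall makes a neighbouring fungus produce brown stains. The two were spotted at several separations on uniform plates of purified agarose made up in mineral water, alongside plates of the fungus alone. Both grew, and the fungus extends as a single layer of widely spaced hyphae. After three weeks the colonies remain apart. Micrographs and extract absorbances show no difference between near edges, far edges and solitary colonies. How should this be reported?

The hyphae lie in one widely spaced layer, and that determines how to read the result.

Suppose an amount Q of inducer reaches a patch holding biomass B. In a simple sharing model, the dose per unit biomass is Q/B, and pigment appears above a threshold T. Colour therefore requires Q > TB. On nutrient agar, including minimal medium, B becomes large and a real signal could fall short. This model is tentative, but it suggests why dense cultures should be retested on agar lacking added carbon and nitrogen, with each partner fed from a separate plug.

Here B is already small, and the gel contains no added food to withdraw. Rebuilding the plates to thin the fungus would gain nothing, so the ordinary comparison applies.

For each plate, calculate D = A(near) − A(far), where A is the extract absorbance from equal areas. Compare mean D with that from matching positions on solitary colonies, giving a confidence interval. Since they do not differ, report that no induction at a distance was detected under these conditions. The cave wall itself may behave differently.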